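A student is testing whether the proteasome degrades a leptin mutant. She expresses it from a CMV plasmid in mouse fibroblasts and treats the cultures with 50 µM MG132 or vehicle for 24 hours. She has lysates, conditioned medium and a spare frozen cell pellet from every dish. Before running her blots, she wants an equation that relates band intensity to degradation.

Measure transgene mRNA alongside every band, because synthesis enters the equation too. Production is translation rate t times mRNA m. Removal is (d + s) × P, through degradation and secretion. Equating them gives P = t × m / (d + s).

Halving d + s while quartering m therefore halves P, and secretion, s × P, falls with it. Lengthy, concentrated MG132 treatment can lower m despite CMV, shrinking both bands severalfold. Evidence is sparse, so check by RT-qPCR on DNase-treated RNA. If transcript and protein both decline, determine degradation with a short chase.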